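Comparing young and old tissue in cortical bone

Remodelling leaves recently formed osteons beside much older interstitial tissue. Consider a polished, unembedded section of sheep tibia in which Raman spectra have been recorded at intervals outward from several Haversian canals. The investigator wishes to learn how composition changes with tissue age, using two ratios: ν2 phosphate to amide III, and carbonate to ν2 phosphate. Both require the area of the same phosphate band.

The ν2 envelope, with maxima near 428 and 450 cm⁻¹, overlaps a shoulder from the organic matrix near 393 cm⁻¹. Integrating the whole feature raises mineral-to-matrix and lowers carbonate-to-phosphate, particularly in young, lightly mineralised osteons. Drawing the baseline from the shoulder discards genuine phosphate. Even a narrow window retains some matrix signal, and the ν4 band is more contaminated still. The contributions are therefore separated by fitting.

1. Correct for fluorescence and extract 375–500 cm⁻¹. If necessary, subtract a straight baseline anchored near 370–378 and 495–505 cm⁻¹. Keep anchors away from the organic features at 380–410 and 520–545 cm⁻¹.
2. Describe the mean spectrum with five non-negative Gaussians. The organic centre is confined to 388–397 cm⁻¹. The phosphate centres begin at 420, 430, 450 and 460 cm⁻¹, with widths restricted so that they cannot take over the shoulder.
3. Fit the individual spectra, keeping centres and widths near the values just found.
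4. Calculate each phosphate area as 1.0645 × height × full width at half maximum, and use the total of the four in both ratios. Leave out the organic component. The phosphate curves should not be interpreted separately.
5. Confirm that residuals at 380–410 cm⁻¹ show no pattern, that different starting values give the same total, and that the organic area varies with amide III.
6. Record the ν1 phosphate width, since relative ν2 area grows as crystallinity falls. This matters chiefly in comparisons with highly crystalline apatite.

The settings derive from few specimens and have not been calibrated against independent mineral content, so controls are valuable. Bone deproteinised with sodium hypochlorite should require just four Gaussians. Bone demineralised with EDTA reveals the shoulder's shape, and scaling its spectrum to the sample's amide III estimates the organic signal still beneath the phosphate curves.

Where noise or resolution defeats the fit, integrate 410–460 cm⁻¹ above the same baseline and state that some matrix is included.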